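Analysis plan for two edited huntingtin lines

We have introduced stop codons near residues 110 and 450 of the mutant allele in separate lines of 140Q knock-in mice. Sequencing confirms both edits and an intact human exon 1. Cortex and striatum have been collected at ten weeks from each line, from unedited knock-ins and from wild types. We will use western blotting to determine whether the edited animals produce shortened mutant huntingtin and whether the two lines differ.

The primary analysis will use mEM48 on nitrocellulose. At knock-in expression levels, the polyglutamine antibody 1C2 can leave exon 1-sized protein undetected, and PVDF can selectively lose it.

Tissue will be sonicated in RIPA containing protease inhibitors, and whole lysates will be resolved on 4-20% Tris-glycine gels. Transfer will include the stacking region, where aggregates will be scored. Antibody titration will start at 1:50.

Every gel will carry all four genotypes and an exon 1 transgenic reference of similar repeat length. The expected position is about 50 kDa, although Tris-acetate would move it toward 100 kDa. A positive call requires comigration with the reference and absence from wild type, which excludes IgG heavy chain. Edited animals should also lack full-length mutant protein and its larger fragments.

Both lines may show the same band, because proteolysis or incomplete splicing can generate it from longer alleles. Truncation sites will therefore be assigned by sequence alone.

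Because findings vary across laboratories, we will first compare the antibodies and membranes using spare knock-in tissue.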